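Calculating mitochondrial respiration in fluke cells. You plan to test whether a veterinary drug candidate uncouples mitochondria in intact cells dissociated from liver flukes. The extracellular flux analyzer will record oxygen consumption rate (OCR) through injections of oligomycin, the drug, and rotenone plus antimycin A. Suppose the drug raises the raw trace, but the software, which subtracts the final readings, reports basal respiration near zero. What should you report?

Look at the raw trace after the last injection. The remainder is non-mitochondrial only if the inhibitors blocked respiration. In intact larval cells of one tapeworm strain, they can leave OCR unchanged despite active mitochondria. That finding is thinly documented and unexplained, so in flukes it is a risk to check.

Stimulate cells with the uncoupler FCCP, add vehicle or the inhibitors at the usual and tenfold doses, and record for an hour. Include cell-free wells and mammalian cells given the same stocks.

If neither cell type responds, replace the stocks and check the injection. If fluke OCR falls to a clear plateau that an uncoupler cannot raise, subtract that value, using the dose and time that worked.

If only the mammalian cells respond, discard the calculated zero. For the drug injection, calculate (OCR after − OCR before) / OCR before in each well, provided the starting rate is well above cell-free background. Report this against vehicle, and call the drug an uncoupler only if the same concentration also lowers fluorescence of the membrane potential dye TMRE.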